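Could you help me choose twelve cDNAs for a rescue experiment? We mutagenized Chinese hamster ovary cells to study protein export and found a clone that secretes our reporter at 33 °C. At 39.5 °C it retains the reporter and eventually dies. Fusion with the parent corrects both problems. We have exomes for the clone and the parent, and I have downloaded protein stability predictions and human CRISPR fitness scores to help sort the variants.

Start at the microscope. After a day at each temperature, stain DNA, tubulin, actin and the reporter to locate the block.

Next, list homozygous or hemizygous changes absent from the parent. Include stops, frameshifts and canonical splice changes anywhere in a gene, along with missense changes and in-frame indels. Your clone may entirely lack a protein that it needs only when hot. Selecting for predicted instability would miss that allele, and fitness scores collected at 37 °C could bury the gene.

Rank by fit to the block. If the reporter stays in the endoplasmic reticulum, favor folding, exit and adjacent trafficking steps. Order the best matches first, then share the remaining slots between conserved missense changes in essential genes and truncating or damaging changes in any gene. Mammalian evidence for heat-sensitive nulls is too thin to set the proportions.

Look for rescue by wild-type but not mutant cDNA, and blot for the protein at 33 °C. Finally, recover parental knockouts at 33 °C and compare them at 33, 37 and 39.5 °C. Heat sensitivity that re-expression corrects shows that warming creates the requirement.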